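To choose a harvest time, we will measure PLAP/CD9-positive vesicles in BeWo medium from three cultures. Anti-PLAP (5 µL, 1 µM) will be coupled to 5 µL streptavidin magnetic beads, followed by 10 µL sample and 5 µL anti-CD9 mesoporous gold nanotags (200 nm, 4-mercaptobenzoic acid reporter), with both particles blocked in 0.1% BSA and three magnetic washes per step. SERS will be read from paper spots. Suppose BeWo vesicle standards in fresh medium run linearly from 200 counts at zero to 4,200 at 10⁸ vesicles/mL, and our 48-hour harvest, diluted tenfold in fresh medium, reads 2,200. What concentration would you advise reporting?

Your standards rise by 4,000 counts over 10⁸ vesicles/mL. The diluted harvest is 2,000 counts above the blank, which puts it in the middle of the linear range at 5 × 10⁷ vesicles/mL.

Nanotags sticking directly to the beads could mimic captured vesicles, but your zero standard contains the same beads, tags and medium and goes through the same washes. Sticking and all other background together give only 200 counts, which the calculation already subtracts. Background would have to rise about sixfold specifically in the harvest to make your estimate twice the true value. With blocked particles and a sample that is 90% fresh medium, that is unlikely.

Free PLAP in conditioned medium could also compete for capture. However, you supply 5 pmol of antibody, about 3 × 10¹² molecules, against roughly 5 × 10⁵ vesicles in the diluted aliquot. Even if only a small fraction couples productively, there should be ample capacity, and the tenfold dilution further reduces competition.

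I would report about 5 × 10⁸ PLAP/CD9-positive vesicles/mL in the undiluted 48-hour medium, stating that this is calibrated against your BeWo vesicle standard. You can compare the other harvest times on the same basis.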